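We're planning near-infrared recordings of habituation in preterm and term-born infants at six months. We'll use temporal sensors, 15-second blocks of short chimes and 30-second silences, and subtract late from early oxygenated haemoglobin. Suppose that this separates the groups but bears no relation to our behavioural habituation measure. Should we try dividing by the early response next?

Both formulas treat a fading signal as the work of a single process. When another trait also shapes the signal, groups get ranked partly on that trait, whatever the arithmetic. Gait tests have this problem in mice with spinal injuries from compression, where the more capable animals can walk worse, probably because they hurt more.

Your hidden trait could be the dip that follows each chime's response. In adult fMRI, successive dips stack up and depress the late signal, so two groups can differ there with the same onset and the same adaptation. Infants with slighter dips might thus be labelled poor habituators, although infant optical responses differ enough to make this only a suspicion.

Division won't remove stacked dips, so look at the silences next. From the pooled infant trace, choose early, late and post-block windows, and check that baseline returns before the next block. See whether the group with the higher late signal also dips less afterwards. If so, compare infants with similar dips before describing the gap as habituation.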